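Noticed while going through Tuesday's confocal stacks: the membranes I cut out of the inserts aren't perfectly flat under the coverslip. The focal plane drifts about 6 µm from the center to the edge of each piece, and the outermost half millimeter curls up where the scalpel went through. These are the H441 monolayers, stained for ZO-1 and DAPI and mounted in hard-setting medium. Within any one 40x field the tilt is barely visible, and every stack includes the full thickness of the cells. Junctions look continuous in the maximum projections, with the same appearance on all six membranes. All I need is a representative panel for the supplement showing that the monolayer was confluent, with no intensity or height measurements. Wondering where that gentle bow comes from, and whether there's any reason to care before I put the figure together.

There's no reason to care for this figure. The bow is almost certainly from mounting: the membrane is only about 10 µm thick, relaxes when cut from its support, and gets pulled slightly as the medium cures and shrinks. The scalpel accounts for the curled rim. A 6 µm drift over millimeters is very flat for an insert, and since every stack contains the full cell thickness, the projections lose nothing. Continuous ZO-1 on all six membranes supports confluence, so I don't need to remount or reimage.

To put the panel together, I'll do the following:

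1. Choose a typical field well inside the curled rim, where cutting won't have damaged the cells.
2. Show the maximum projection as ZO-1 in grayscale beside the merge with DAPI, using linear brightness adjustments across the whole image and a 20 or 50 µm scale bar.
3. State in the legend that it is a maximum projection of a confocal stack, representative of six membranes, and give the culture day and number of independent experiments. The bow needs no mention.

If I ever want flatter mounts for tile scans, I can cut with a biopsy punch, mount cells facing the coverslip, and cure the slides level under a very light weight. Tuesday's stacks are fine as they are.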